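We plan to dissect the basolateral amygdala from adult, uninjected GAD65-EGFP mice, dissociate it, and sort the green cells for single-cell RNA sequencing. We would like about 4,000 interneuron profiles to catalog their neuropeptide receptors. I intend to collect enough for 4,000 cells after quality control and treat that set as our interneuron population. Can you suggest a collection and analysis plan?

Assign each cell's identity from its transcripts, and treat the green gate only as a source of candidates. In basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, many green cells are principal neurons, with about a third staining for CaMKII. Even a perfect sorter would accept such cells, and their receptors would enter your interneuron catalog. Their share in uninjected mice or after dissociation has yet to be established, so use this plan as a starting point.

1. Before sorting, stain sections from about three of your mice for CaMKII, using Abcam ab52476 at 1:250, along with GABA or GAD67. Accept only sections in which neighboring principal neurons stain clearly.

2. Examine about 100 green cells per mouse in the lateral and basal nuclei. Let p be the proportion positive for CaMKII and negative for the GABAergic marker.

3. If that proportion is appreciable, first aim for at least 4,000/(1 − p) profiles passing quality control. Were p a third, you would need 6,000. Add your normal allowance for sorting and capture losses on top.

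4. Remove doublets and poor profiles as usual. Identify interneurons by combined expression of genes such as Gad1, Gad2 and Slc32a1, and principal neurons by an excitatory profile including Slc17a7 and Camk2a. A cell that merely lacks familiar subtype markers should not be called a new kind of interneuron.

5. Retain good excitatory profiles, and don't write them off as sorting carryover. They may be truly green principal neurons. Report them and any unidentified cells in their own groups.

6. Check the interneuron yield of the first batch, since dissociation may change the mixture, and resize later sorts accordingly.

Continue until you have 4,000 cells identified as interneurons by their transcripts, and build the receptor catalog from those.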